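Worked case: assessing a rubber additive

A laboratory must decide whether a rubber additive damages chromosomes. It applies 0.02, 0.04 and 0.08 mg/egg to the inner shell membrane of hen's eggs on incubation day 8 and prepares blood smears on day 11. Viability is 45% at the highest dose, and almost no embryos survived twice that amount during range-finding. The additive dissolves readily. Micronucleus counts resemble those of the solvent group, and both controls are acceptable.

These data cannot yet support a negative conclusion. Some genotoxins, including benzo[a]pyrene, kill day-8 embryos at doses too small to induce micronuclei. Whenever strong toxicity appears below 1 mg/egg and counts stay flat, the compound should be retested with one application on day 9, when roughly two- to tenfold more may be tolerated.

1. Establish a new dose limit. This is the decisive step, because repeating the original doses discards the added tolerance. Range-find on day 9 to more than ten times the former limit, here beyond 0.8 mg/egg. The top dose must be soluble, leave at least 40% viability and not exceed 100 mg/egg.
2. Treat eggs once on day 9 with at least three doses up to that limit, alongside solvent and positive controls. Assign up to 18 eggs to toxic doses.
3. Sample on day 11, as before. Score 1,000 erythrocytes in each of six viable eggs per group.
4. Convert each egg's count x to √x + √(x+1), then average within groups.
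5. Check validity on that scale. The solvent mean must be no higher than its historical mean plus two standard deviations. The positive control must be no lower than its own historical mean minus two standard deviations.
6. Flag any mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05). Confirm that the increase exceeds the historical range and is dose-dependent or reproducible.

Spreading treatment across days 8, 9 and 10 is no substitute. Although the cumulative dose may be larger, this has not been shown to improve detection.

Experience with day-9 treatment covers few compounds, and the basis of the greater tolerance is unknown. Day 8 therefore remains the starting point for unknowns, and the analyst should compare the two range-finders to see how much tolerance was actually gained.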